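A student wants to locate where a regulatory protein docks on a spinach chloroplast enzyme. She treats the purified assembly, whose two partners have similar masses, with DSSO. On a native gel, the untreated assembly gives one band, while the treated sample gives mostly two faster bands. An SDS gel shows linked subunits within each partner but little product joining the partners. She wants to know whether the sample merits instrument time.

**Question 1. Do the faster bands justify throwing the sample away?**

They do not. After DSSO modification, weakly bound partners may separate inside a native gel despite remaining associated in solution. Evidence for this comes from very few proteins, so she must check whether her own sample has really dissociated.

**Question 2. Which experiment should settle the matter?**

She should compare treated and untreated samples by size-exclusion chromatography, using similar concentrations, physiological buffer and one column that distinguishes the assembly from species of half and double its mass. If the treated peak matches the control, she collects and digests it. If extra peaks emerge, she saves only well-separated intact fractions, abandoning the batch only when these are insufficient. If the control also falls apart, she needs a different solution measurement at the working concentration.

**Question 3. Does the scarcity of joined partners mean the reaction failed?**

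No, the links within each partner show that DSSO reacted. The docking surface may be small or lack lysines, which a higher dose cannot remedy. A surface without links could therefore still be the binding site.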